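Dear student,

Seeing one batch of diatoms yield more colonies after bacteria deliver DNA to it, you might credit a better mating. Yet with equal cell numbers and identical matings, diatoms previously grown with a little rich broth do better, possibly through altered physiology. What an organism was fed can still matter after the experiment begins.

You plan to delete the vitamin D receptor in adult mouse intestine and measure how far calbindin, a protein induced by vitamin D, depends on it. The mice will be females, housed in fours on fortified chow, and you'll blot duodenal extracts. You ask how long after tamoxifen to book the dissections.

Your chow corresponds to the diatoms' growth plates, since it acts before the step you are testing. Calbindin will already be induced, and any that remains would make the receptor seem less necessary. Diatom workers want their carryover, whereas you need to prevent yours.

For calbindin this is only a suspicion, and the gut lining renews quickly. But in brain vessels, vitamin A-induced Stra6 outlasts its receptor by weeks, probably as leftover protein, so I wouldn't trust waiting alone.

Before booking, check in a pilot that withdrawing vitamin D lowers calbindin and refeeding restores it, monitoring calcium and health. If so, deplete both genotypes, give tamoxifen, verify deletion, and only then refeed. Keep some of each depleted as baselines, and book the dissections for when the pilot says control expression will be back.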